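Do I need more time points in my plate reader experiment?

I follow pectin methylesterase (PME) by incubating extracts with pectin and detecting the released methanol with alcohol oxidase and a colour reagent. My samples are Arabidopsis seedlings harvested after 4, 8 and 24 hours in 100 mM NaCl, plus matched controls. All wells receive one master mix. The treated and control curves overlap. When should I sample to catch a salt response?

Best answer: Change what is in the wells before adding harvests. Salt seems to make the existing PME work faster while leaving its amount about the same. Once extracted into a common master mix, enzyme from either group experiences identical ions, whenever you harvested it.

Prepare two mixes, one giving 100 mM added NaCl in the reaction and one with water instead. Extract at least three seedling batches using 500 mM KCl, which avoids exposing controls to NaCl, and assay every extract in both mixes. Keep protein and buffer volume constant, because potassium can influence PME too. Give each mix its own boiled blanks and methanol standards, in case salt affects detection. Faster methanol release with salt demonstrates direct activation, and a dose series will establish its size in your buffer.

Spend your time course on the walls instead. Dot-blot equal amounts of sugar from hot-water wall extracts with 2F4 and LM18, looking for more de-esterified pectin in treated seedlings. That would support activation within the plant, though the evidence is indirect and does not establish sodium specificity.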